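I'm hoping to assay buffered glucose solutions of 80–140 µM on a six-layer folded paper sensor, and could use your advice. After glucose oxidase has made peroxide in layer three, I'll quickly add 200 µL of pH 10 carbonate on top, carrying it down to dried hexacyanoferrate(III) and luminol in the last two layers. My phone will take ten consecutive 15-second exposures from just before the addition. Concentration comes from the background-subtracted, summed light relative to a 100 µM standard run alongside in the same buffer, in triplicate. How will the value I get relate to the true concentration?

Let's trace the signal. Each oxidised glucose gives one peroxide, and the carbonate carries that peroxide to the luminol. At around 100 µM, glucose is far below the enzyme's Michaelis constant, so sample and standard convert about the same fraction. With the light-producing reagents in excess, we expect the background-subtracted light to scale approximately with glucose.

Could we miss much of that light? The liquid crosses only about a millimetre of stacked paper, which should take seconds to tens of seconds, and the small dried reagents dissolve quickly. Recording starts before the addition, so we catch the onset, and 150 seconds should cover most of the glow. More importantly, a missed tail only biases us if its fraction differs between sample and standard. If we captured 80% of each, the ratio would be unchanged. For a 10% error, one would have to drop to about 72%, and such a small change in glucose gives the flow no reason to change. The ten frames will also show whether both signals decay alike.

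What about curvature from the chemistry or camera? We are within 40% of the standard, which limits its effect. Even a response following the 0.9 power of concentration would read 80 as 82 and 140 as 135 µM. Fixed settings and unsaturated raw images avoid stronger distortion from phone processing.

So we should get approximately the true concentration, calculated as 100 µM times the sample-to-standard ratio. Device-to-device scatter, at a rough guess 5 to 10%, should matter more than the recording window.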